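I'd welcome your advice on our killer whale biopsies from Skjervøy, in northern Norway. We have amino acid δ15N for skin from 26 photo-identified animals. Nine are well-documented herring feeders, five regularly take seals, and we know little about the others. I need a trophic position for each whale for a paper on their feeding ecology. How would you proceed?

Use proline and phenylalanine: **TP = 1 + (Pro − Phe − 3.1)/4.5**. The familiar glutamic acid equation overstates enrichment per step, putting killer whales about two levels too low.

Start with your fourteen known feeders, who should land near one plus their diet-weighted mean prey TP. Continue only if they roughly do. Proline behaves plausibly in Norwegian killer whale skin, but other labs' findings are mixed and it can misrank species, so keep comparisons within this population's skin.

To look for occasional seal-eating, cluster the multi-amino-acid profiles. Don't count on threonine.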